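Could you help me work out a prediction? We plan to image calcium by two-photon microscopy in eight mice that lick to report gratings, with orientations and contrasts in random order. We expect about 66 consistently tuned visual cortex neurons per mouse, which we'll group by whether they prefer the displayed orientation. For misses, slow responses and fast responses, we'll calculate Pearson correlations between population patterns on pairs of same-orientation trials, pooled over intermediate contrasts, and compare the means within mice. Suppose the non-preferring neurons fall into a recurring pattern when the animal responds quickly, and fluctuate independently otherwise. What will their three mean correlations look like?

I'll start with what Pearson correlation measures here: whether the same neurons sit above or below the population mean on both trials. A recurring pattern produces that agreement, whereas independent fluctuations average to zero. A uniform rise in all cells is subtracted out.

Could the procedure itself favour detected trials? The groups are defined by orientation preference, so same-orientation pairs use the same neurons whatever the behaviour. Unequal trial counts change the precision of a mean pairwise correlation without changing its expectation. I see little room for a false difference there.

I also wonder about stable differences in responsiveness, which would give all three categories a positive floor. Pooling contrasts could tilt that floor, since fast trials will tend to have higher contrast. However, non-preferring cells are weakly driven and the contrast range is restricted, so I expect this to be small beside a real recurring pattern. Comparing within contrast would confirm it.

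I predict that fast responses will give the highest mean correlation, clearly positive, while slow responses and misses will be about equal and near zero, or at a low shared floor if cells differ in average response. The size of the gap depends on the pattern's strength relative to noise.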